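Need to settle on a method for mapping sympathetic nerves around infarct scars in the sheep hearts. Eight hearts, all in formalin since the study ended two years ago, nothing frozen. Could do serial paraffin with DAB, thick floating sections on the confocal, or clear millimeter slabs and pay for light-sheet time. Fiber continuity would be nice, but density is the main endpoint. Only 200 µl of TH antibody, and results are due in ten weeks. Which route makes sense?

I'd use paraffin with DAB, sampled at intervals. It measures density well, tolerates the retrieval that two years in formalin will require, and avoids myocardial and scar autofluorescence.

1. In weeks 1 and 2, embed matched blocks of scar, border and remote myocardium from each heart, and cut at 5 µm.
2. In weeks 2 and 3, compare pH 6 and pH 9 retrieval for 20 to 40 minutes, with TH at 1:250, 1:500 and 1:1000 and polymer detection. Perivascular nerves in remote tissue are your positive control. Include a no-primary slide, since hemosiderin and formalin pigment can resemble DAB.
3. In weeks 4 to 6, stain three levels per block, about 200 µm apart, mixing hearts across batches. Four blocks per heart gives 96 slides, using about 40 µl of antibody at 1:500 and 200 µl per slide. Stain adjacent sections with picrosirius red to outline the scar.
4. In weeks 7 and 8, scan and measure TH area fraction by distance from the scar, blinded and in comparable fiber orientations. That leaves two weeks for repeats.

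If the pilot is weak, add tyramide amplification. For continuity, use leftover antibody on a few 50 to 100 µm confocal sections, reserving wet tissue before embedding. Light-sheet would only justify its antibody use and optimization time if branching were your main endpoint.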